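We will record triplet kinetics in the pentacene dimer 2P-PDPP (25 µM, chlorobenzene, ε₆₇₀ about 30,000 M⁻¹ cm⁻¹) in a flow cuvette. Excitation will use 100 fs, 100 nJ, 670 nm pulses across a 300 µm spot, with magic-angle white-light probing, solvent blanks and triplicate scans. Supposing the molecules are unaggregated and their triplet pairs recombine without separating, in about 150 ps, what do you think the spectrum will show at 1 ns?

A 100 nJ pulse at 670 nm contains about 3.4 × 10¹¹ photons. Spread over a 300 µm spot, this gives roughly 5 × 10¹⁴ photons per cm². The absorption cross-section is about 1.1 × 10⁻¹⁶ cm², so around 5% of molecules are excited.

Could the pump create additional, longer-lived species? With comparable excited-state absorption, only a few percent of the excited molecules would take up a second photon, and most of those would relax rapidly. Simultaneous two-photon absorption at roughly 1.4 GW/cm² is smaller still. Annihilation between molecules is also negligible: excited dimers are present at about 1 µM and meet on a timescale of roughly 100 µs, against a 150 ps lifetime.

Independent triplets could persist if ordinary intersystem crossing competed with fission, but it is far slower than picosecond fission in pentacenes, and pair separation is excluded by the premise.

At 1 ns, about 6.7 lifetimes have elapsed, leaving roughly 0.1–0.2% of the triplet-pair signal. The spectrum should therefore be essentially flat at baseline, with the triplet absorption gone and the ground-state bleach recovered together. A peak signal of a few mOD would leave only a few µOD, below typical noise.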